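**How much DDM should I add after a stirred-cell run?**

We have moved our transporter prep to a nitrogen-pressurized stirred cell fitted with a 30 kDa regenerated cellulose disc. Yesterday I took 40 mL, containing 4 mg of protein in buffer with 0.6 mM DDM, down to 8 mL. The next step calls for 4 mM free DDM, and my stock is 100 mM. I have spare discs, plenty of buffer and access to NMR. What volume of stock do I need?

**Best answer**

You first need to measure how much DDM your cell holds back. It is tempting to reason that a 70 kDa micelle cannot cross a 30 kDa disc, giving you 3 mM. However, comparing those masses does not predict retention, which depends strongly on the device and starting concentration. Dilute DDM can pass almost freely through a 50 kDa polyethersulfone spin unit, yet build up in a cellulose unit with the same rating. Even those patterns rest on limited evidence, so don't borrow a spin unit's factor for your cell.

1. Run protein-free buffer from 40 mL to 8 mL, matching the disc type, pressure, stirring, temperature and DDM concentration.

2. Assay the feed, retentate and filtrate. With proton NMR, compare the one-proton maltoside signal at 5.34 ppm against 1 mM DSS, using integrals per proton and correcting for dilution. You need more than about 0.2 mM in the tube. The amounts in the retentate and filtrate should add up to the feed.

3. Calculate cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration, here five. Zero means unchanged concentration, and one means complete retention.

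4. Estimate free DDM as initial × [1 + cf × (n − 1)], then multiply by the retentate volume. If your cf were 0.5, you would have 1.8 mM, or 14.4 µmol.

5. Calculate stock volume = (target × mixture volume − amount present) / (stock concentration − target). That example gives (32 − 14.4) / 96 = 0.183 mL.

6. If you also need total DDM, add the protein-bound share, which always stays behind. It is usually below two grams per gram of protein, so under about 16 µmol here.

Assay the real retentate too if you can, since abundant protein, lipids or a fouled disc may increase retention.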